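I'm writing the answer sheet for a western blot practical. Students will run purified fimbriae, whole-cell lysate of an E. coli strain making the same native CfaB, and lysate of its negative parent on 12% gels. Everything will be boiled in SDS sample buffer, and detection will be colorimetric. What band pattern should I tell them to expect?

Best answer: You might fear that intact fimbriae will stick in the well, but boiling in SDS separates them into subunits. It doesn't, however, make a complex mixture equivalent to a pure solution. Whatever else is loaded takes part in a separation, and can change where the target ends up.

Here the extra material is lysate, which is known to slow CfaB. Expect no CfaB band from the parent and bands near 15 kDa in the other two lanes, with the lysate band probably higher. I can't give you a distance, since the evidence comes from one gel system. Students told to look for matching bands could conclude that the proteins differ.

Add a fourth sample before the first class: purified fimbriae mixed into parent lysate, followed by sample buffer. Use equally grown cultures, equal cell equivalents and similar band strengths, and load it between the pure fimbriae and the producer. Your sheet should say that the producer's band aligns with this mixture, and that both may run above purified CfaB.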